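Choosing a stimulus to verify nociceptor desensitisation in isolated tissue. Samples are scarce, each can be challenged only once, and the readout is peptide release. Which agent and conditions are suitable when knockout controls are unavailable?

I'd use capsaicin at 1 µM, which strongly releases CGRP from peptidergic nociceptors and is selective enough for TRPV1 to use without knockouts.

1. Pair desensitised and vehicle-pretreated samples from the same animal, and wash thoroughly.
2. Equilibrate for 30 minutes in oxygenated, calcium-containing buffer at 32 to 37°C.
3. Collect a five or ten minute baseline, then an equally long challenge, keeping solvent at or below 0.1%.
4. Extract the remaining peptide and express release as a fraction of total content, which helps distinguish desensitisation from depletion.

If you can spare a control sample, block with 1 µM BCTC to support TRPV1 dependence. Choose 50 to 60 mM KCl instead if you need to show that the terminals have lost release altogether, since it bypasses the receptor.

In mouse sciatic nerve, five minutes of 10 mM lidocaine tests TRPA1 and TRPV1 jointly. Avoid 30 mM, where channel-independent release can mask their loss. Other tissues need their own calibration.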